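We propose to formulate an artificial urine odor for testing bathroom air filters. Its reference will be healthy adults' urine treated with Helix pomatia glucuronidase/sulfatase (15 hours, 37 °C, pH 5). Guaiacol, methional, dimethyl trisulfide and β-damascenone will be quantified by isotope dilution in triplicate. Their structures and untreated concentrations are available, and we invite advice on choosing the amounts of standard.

Neither of your two sources of information describes the treated material. It is tempting to bridge that gap by judging which molecules look releasable, but digesting a natural mixture also draws on precursors that nobody has catalogued.

Such a judgment would favor guaiacol and leave the other three underspiked. Your recipe would then rest on extrapolated values for three potent odorants.

Compounds with no obvious conjugation site can rise tenfold or more here, for reasons still unexplained, so please specify empirical multipliers: about 11 for methional, 16 for dimethyl trisulfide and, less securely, 33 for damascenone, alongside 640 for guaiacol. Calculate each spike as untreated concentration × urine volume × multiplier, and add it after incubation. Calibrate from 1:5 to 5:1, and refine the amounts on several donors' urine before starting the triplicates.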